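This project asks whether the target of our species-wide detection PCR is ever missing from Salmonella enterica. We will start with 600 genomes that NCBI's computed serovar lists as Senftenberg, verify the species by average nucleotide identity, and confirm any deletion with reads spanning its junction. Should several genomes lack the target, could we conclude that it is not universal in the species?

Review: Choosing genomes by a precomputed serovar gave me pause. Such names sometimes change when the typing program is run locally, for no established reason, so the set may include an antigenically different relative. Its traits would then be credited to the wrong serovar. A claim about Senftenberg itself would call for local retyping, backed by antigen-gene trees and genome clustering.

For that to do harm, though, the conclusion must depend on the serovar name. Yours concerns the species, which you verify independently. Even if every genome with the deletion belonged to another serovar, each would still be Salmonella enterica lacking the target.

The conclusion would hold. Use the stored names to gather the genomes, and run the search as proposed.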